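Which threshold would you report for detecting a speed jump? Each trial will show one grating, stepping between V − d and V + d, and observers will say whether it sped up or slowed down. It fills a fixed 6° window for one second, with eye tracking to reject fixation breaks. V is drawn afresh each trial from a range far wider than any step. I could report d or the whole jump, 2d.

Pursuit would be most people's concern, but your fixation criterion covers that.

A change centred on a reference can sometimes be judged from just one end, in which case its whole size overstates the difference being resolved. With a second interval held at V, observers could compare end speeds only d apart, and reporting 2d would make them look twice as bad as in ordinary discrimination.

That shortcut needs a usable reference. You show no comparison interval, and V varies too widely for a remembered standard to replace one. Observers must compare the speeds before and after the jump, which differ by 2d. Report the whole jump.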